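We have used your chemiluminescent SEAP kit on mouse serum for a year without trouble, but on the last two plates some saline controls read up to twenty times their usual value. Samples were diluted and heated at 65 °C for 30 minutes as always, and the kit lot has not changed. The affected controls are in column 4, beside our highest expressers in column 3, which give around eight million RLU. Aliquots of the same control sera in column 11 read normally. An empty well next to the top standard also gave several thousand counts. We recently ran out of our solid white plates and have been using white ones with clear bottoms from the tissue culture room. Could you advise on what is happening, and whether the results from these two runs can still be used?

This is almost certainly optical crosstalk from the clear-bottomed plates. Light travels through the transparent base into neighbouring wells, and just 0.1% of eight million RLU adds 8,000 counts. The signal in the empty well and the normal controls in column 11 both fit.

For your next run:

1. Return to solid white plates. White backing tape is an unreliable substitute because light still spreads within the base.
2. Confirm the cause by surrounding one bright sample with empty wells in each plate type. If counts remain high in the solid plate, check the reader's plate definition and read height.
3. Dilute high expressers a further 10 to 100 times, and keep controls and low standards well away from them. If you must use clear bottoms meanwhile, leave at least two empty wells between bright and dim samples.

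The two runs are partly usable. High readings within the linear range should stand, as should wells far from bright ones. First check whether any blanks or low standards sat beside bright wells, and refit the curve without them if enough points remain. Use the column 11 controls, and repeat any weak sample next to a bright well, including diagonally. I would not subtract estimated crosstalk, since the correction could exceed the true signal.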